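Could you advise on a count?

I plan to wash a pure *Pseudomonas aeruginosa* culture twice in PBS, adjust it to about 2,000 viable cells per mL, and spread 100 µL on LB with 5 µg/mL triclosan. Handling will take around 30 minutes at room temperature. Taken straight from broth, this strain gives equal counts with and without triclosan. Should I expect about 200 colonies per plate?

**Reply**

The usual concern would be a triclosan-sensitive strain, and your broth counts exclude that. However, those cells went directly to the test, while these will wait somewhere first. What cells have just been through can reduce their performance without killing them. Mouse melanoma cells from overcrowded dishes pass a viability stain yet form tumours poorly, probably having entered a slower-growing state.

For you, the washes supply the history and the triclosan supplies the challenge. Your count is likely to run low, and you might wrongly blame cells lost during spinning.

Half an hour in PBS can make viable *P. aeruginosa* fail on LB-triclosan, for reasons still unknown. Expect very roughly 40–150 colonies, though strain and apparently plating density affect the figure too much for it to serve as a correction. Use LB broth for every wash and dilution, keeping it cool and working quickly. Plate on plain LB alongside, where the counts should match. If you must keep PBS, switch to triclosan-free Vogel–Bonner minimal agar.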